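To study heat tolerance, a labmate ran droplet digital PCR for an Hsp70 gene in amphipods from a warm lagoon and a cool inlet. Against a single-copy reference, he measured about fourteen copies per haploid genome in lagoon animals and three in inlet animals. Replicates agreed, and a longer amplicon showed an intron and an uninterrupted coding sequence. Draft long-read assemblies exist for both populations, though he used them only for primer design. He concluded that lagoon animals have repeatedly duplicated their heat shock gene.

The natural first check is a second probe or another reference gene. That tests the number, which is probably right, but a droplet assay cannot tell what surrounds its target. A large integrated DNA virus can carry a host-like Hsp70, intron included, and each insertion then adds one to the count. Related animals can carry very different amounts of the same virus. He needs to identify the repeated unit and count that as well.

1. Locate every assay target in both assemblies. Compare the loci with available endogenous virus and repeat sequences, and align their flanks. Similarity continuing through adjacent genes points to a larger unit.

2. Gather genomic BLASTN matches to the shared region, make a consensus, and extend it stepwise to both termini. Allow hundreds of kilobases and aim for three supporting loci throughout. Keeping only virus-like contigs could discard the region carrying Hsp70.

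3. Annotate the consensus, allowing for splicing. Use protein and profile searches for viral polymerase, capsid and envelope genes, whose amino acid identity may be below 30%.

4. Map the consensus to each assembly, choose a cutoff from the observed identities, and record which assay targets fall inside matches.

5. Divide total nonoverlapping matched length by consensus length. Cross-check against half the number of element-host junctions, looking in telomeric repeats too. Then make the decisive comparison: does the lagoon genome have about eleven more elements than the inlet genome, each containing the target?

6. List virus-borne copies separately, leave ambiguous fragments unresolved, and assess only the remainder for allelism and host duplication.

Evidence for this kind of inflation is limited, and its frequency in amphipods is unknown. If the extra targets sit in ordinary host DNA unconnected to such an element, duplication remains a reasonable reading. In either case, copy number alone does not show an effect on heat tolerance.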